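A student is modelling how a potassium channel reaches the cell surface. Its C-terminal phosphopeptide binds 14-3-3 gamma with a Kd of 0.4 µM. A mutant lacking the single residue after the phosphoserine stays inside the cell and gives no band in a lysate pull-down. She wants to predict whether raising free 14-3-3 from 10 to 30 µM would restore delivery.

Scale the mutant's Kd from its parent, by roughly 3 to 25 times, and measure its phosphorylation separately before predicting rescue.

**1. Why not enter the mutant as a nonbinder?**

Both assays require the cell to phosphorylate the tail, and the deletion can impair that too. Fully phosphorylated, the mutant should have a Kd near 1 to 10 µM, possibly tighter than a related tail that traffics normally. The multiplier rests on few tails, so confirm it by titrating synthetic phosphopeptide.

**2. What would extra 14-3-3 achieve?**

Occupancy is approximately f × P/(Kd + P), where f is the phosphorylated fraction and P is the partner concentration. Assuming a Kd of 4 µM, it rises only from about 0.7f to 0.9f. If f stays low, expect little rescue.

**3. Which measurement matters most?**

She needs f at both partner levels, because binding may protect the phosphate from removal. She should use phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls, dividing phosphorylated signal by total signal.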